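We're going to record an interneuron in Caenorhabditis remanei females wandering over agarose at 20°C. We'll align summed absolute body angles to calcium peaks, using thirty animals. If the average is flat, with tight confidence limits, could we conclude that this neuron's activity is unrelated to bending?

You'd be measuring a sum, and however precisely you know a sum, its terms remain free to change in opposite directions. An antibody that detects both singly and doubly phosphorylated protein can give a steady band while a drug converts one form into the other.

Your total blends rhythmic undulation and turning, though it isn't simply their two amplitudes added together. One usually weakens as the other strengthens in C. elegans, so I'd suspect a false negative in your species too.

Before concluding anything, compute the principal components of posture. Reconstruct undulation from the first two, and call the residual turning, checking that they show travelling waves and track path curvature respectively. Then average each mode's summed absolute angles around peaks, during forward movement only. Report no detectable change in amplitude only if both stay flat.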